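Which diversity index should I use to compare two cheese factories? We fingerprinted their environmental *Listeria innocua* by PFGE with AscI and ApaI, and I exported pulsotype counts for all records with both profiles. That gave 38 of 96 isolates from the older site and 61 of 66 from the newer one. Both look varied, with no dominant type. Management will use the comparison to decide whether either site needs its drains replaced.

Counts like yours arise when a database exports only isolates that two separate digests have successfully fingerprinted. In *L. innocua*, ApaI can fail for every member of a clone, so your older factory's 58 missing isolates could largely be one resident. Removing it would inflate diversity and hide a reason to investigate the drains.

Rebuild the counts first. Group all acceptable AscI patterns (Dice, UPGMA, 1.5% tolerance). Retry failed ApaI digests once with fresh plugs and an ApaI-positive control. Where the control works and the plug cuts only with AscI, count the isolate under its AscI type plus "ApaI non-typeable". Label untested isolates separately.

How often this happens elsewhere is poorly known, so check whether your failures track types or runs, and sequence representatives to test the groupings.

Then calculate Simpson's diversity for each factory as D = 1 − Σn(n − 1)/[N(N − 1)], where n is each type's count and N is the total. For the spending decision, look at which types recur in the drains over six months or more, marking single-enzyme matches and considering reintroduction.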